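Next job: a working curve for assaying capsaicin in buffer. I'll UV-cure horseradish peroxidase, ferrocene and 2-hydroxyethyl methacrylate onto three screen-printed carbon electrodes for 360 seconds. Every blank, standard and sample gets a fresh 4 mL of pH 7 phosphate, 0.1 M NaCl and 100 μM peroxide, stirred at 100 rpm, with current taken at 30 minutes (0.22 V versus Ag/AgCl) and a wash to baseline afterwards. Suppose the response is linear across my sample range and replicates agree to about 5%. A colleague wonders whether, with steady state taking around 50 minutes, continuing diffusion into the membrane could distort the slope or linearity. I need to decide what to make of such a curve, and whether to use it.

At 30 minutes capsaicin is still entering the membrane, so the question is whether different concentrations have reached different fractions of their final response. For diffusion with approximately first-order enzyme kinetics, that fraction depends on time and membrane properties, and is independent of concentration. Reading at a fixed time therefore scales every response by the same factor. The slope will be somewhat lower than at steady state, but the factor cancels when samples are read against standards on the same electrode.

Timing errors are small too. Even if the signal were still rising in proportion to time, reading 30 seconds late would add under 2%. Fresh buffer, fixed stirring and washing to baseline give each run the same start, and linearity with 5% agreement would support the method as actually performed.

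The curve is a valid 30-minute calibration. Use it for samples within the calibrated range, keeping the timing and conditions identical, with no need to wait 50 minutes.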